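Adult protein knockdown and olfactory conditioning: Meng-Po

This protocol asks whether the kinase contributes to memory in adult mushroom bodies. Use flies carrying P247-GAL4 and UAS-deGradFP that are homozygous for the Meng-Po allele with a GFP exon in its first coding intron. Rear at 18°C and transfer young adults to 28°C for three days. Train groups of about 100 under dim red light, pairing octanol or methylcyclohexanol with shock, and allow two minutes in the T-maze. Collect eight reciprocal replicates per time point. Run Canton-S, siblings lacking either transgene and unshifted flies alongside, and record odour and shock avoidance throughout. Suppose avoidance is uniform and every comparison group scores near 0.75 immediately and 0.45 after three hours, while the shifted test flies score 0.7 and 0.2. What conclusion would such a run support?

Such a run would support the conclusion that Meng-Po is needed in adult mushroom body neurons for normal three-hour aversive olfactory memory, with immediate performance largely spared.

The GFP exon is spliced into the endogenous kinase, and deGradFP directs the tagged protein to the proteasome. Because the flies are homozygous, there is no untagged allele to compensate, and P247 concentrates the depletion in Kenyon cells. The system is weakly active at 18°C and much more effective at 28°C.

Cool rearing is not a complete off switch, so one might ask whether some kinase was lost during development, leaving a circuit that holds memories poorly. The unshifted flies answer this. They have the same genotype and the same developmental history, yet score a normal 0.45 at three hours. Any early depletion was therefore insufficient to produce the defect, which appears only after the adult shift. Warmed siblings lacking either transgene also perform normally, so three days at 28°C, the tag itself or either transgene alone cannot account for it. Uniform avoidance shows that the test flies can still sense and escape the odours and shock.

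The time course identifies what is impaired. An immediate score of 0.7 against 0.75 is a small difference, comparable to ordinary scatter in this assay. By three hours, the comparison groups retain 60% of their starting score and the test flies only about 29%. Had the test flies declined in the normal proportion from 0.7, they would score about 0.42, roughly twice the observed value.

Analyse the scores with each reciprocal pair as one replicate, test the group-by-time interaction, and report the result as a three-hour memory deficit caused by depleting Meng-Po in the adult mushroom bodies.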